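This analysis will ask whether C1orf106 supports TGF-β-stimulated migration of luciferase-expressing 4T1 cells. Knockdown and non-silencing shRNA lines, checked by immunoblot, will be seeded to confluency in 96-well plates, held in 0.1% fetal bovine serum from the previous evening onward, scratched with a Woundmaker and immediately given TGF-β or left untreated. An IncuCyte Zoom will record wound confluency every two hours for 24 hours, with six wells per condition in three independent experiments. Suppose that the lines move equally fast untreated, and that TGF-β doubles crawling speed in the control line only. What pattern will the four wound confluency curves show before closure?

Let's put distances beside times. A Woundmaker gap is roughly 700 to 800 µm wide. If we guess that each starved edge advances 5 to 10 µm per hour, untreated cells cover about 30 to 65% of it in 24 hours. At double speed, closure takes roughly 19 to 38 hours, so we could hit the ceiling late in the run, but only after many readings.

Could division fill the gap instead? We have confluent cells held overnight in 0.1% serum, so proliferation should contribute much less than crawling. It would have to differ greatly between conditions to hide a twofold change in speed.

We also add TGF-β only at scratching. Smad signalling starts within an hour, but transcription-dependent motility probably needs several hours. That delays separation while leaving most of the recording available.

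So we expect four rising curves, with untreated control, untreated knockdown and TGF-β-treated knockdown roughly superimposed. The treated control starts with them, then pulls above after a few hours, reaching about twice their slope and flattening only as it nears closure. We should compare slopes between that initial lag and the flattening, since the endpoint will probably show less than a twofold difference.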